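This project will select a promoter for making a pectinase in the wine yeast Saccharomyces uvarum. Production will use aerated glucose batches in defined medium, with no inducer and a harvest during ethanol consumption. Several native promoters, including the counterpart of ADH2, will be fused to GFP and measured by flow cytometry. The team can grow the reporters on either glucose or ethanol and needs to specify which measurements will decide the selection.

**Basis for selection.** Promoters will be ranked from a time course in the production medium. In Saccharomyces cerevisiae CEN.PK in minimal medium, ADH2 is strong on fresh ethanol but some 30-fold weaker after a glucose batch passes through the diauxic shift. An ethanol screen can thus select a poor late promoter. Whether S. uvarum behaves this way is a risk that we will check.

**Candidates.** We will add the counterparts of SSA1 and HXT7 where they can be identified. In CEN.PK, both rise after the shift. SSA1 is the starting choice there for 48 hours, while both merit testing for 24 hours. Our own sampling will establish the timing for this yeast.

**Measurements.** Replicate batches will be sampled from early growth through harvest for fluorescence, cell density, glucose and ethanol. The shift will be placed where glucose is exhausted and ethanol begins to fall.

**Primary analysis.** We will subtract the fluorescence of a GFP-free strain sampled at the same time, then rank promoters by corrected signal at harvest. Expression before the shift will be reported separately.

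**Secondary analysis.** The ADH2 reporter will be grown in parallel on 20 g/L glucose and 2% v/v ethanol, with matching vessels and base medium, alongside SSA1 and GFP-free controls. Ethanol cultures will be read at mid-log. Glucose cultures will be read at 24 and 48 hours, and later if needed to confirm glucose exhaustion. A high signal only on supplied ethanol will establish the gap, though not its cause. A low signal in both will prompt checks of the construct, buffer and medium.

**Decision.** We will retain the ADH2 counterpart if it is strong after the shift, or if it stays off on glucose and that proves more important than yield. Otherwise, we will advance the strongest promoter at harvest and confirm it by measuring pectinase activity.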